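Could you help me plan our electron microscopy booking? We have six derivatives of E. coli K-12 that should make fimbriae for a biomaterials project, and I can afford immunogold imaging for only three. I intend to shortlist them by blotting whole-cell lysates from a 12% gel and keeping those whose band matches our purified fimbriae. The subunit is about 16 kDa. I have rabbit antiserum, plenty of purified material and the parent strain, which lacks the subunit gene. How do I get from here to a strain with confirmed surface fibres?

Your shortlist depends on where you expect the correct band to sit. Lysate can slow a small protein, so matching against pure fimbriae could eliminate all your good strains. Use purified fimbriae mixed into parent lysate as the reference, starting with the first gel.

1. Check that your standard contains the same mature, untagged subunit. A tag can add a couple of kilodaltons, and mixing with lysate will not cancel that.
2. Grow the parent and all six candidates under the same conditions, and prepare lysates at equal cell equivalents per lane.
3. Add purified fimbriae to some parent lysate before adding sample buffer. Aim for a band about as strong as the candidates' bands.
4. Load pure fimbriae, spiked parent, the candidates and plain parent in adjacent lanes.
5. Measure the gap between the pure and spiked bands. This is the shift due to lysate. There is no established allowance for it, so use repeat runs to set your tolerance.
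6. Shortlist candidates whose band is level with the spiked parent's, provided plain parent lacks that band. Warn whoever scores the blot that correct bands may lie a little above the pure one, though still near 16 kDa.
7. For a doubtful candidate, add standard to its own lysate. One stronger band supports a lysate effect, whereas a persistent doublet suggests incomplete processing, degradation or another real difference. You can also mix a fixed amount of standard with progressively less parent lysate and see whether the gap closes.
8. Test the shortlisted strains by antibody agglutination, then image up to three positives, with the parent as a control. The blot alone shows only that the subunit is made.

The evidence for this slowing is limited to the fimbrial subunit CfaB in one gel system, and the component responsible is unknown. Step 5 will tell you whether it affects your protein.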